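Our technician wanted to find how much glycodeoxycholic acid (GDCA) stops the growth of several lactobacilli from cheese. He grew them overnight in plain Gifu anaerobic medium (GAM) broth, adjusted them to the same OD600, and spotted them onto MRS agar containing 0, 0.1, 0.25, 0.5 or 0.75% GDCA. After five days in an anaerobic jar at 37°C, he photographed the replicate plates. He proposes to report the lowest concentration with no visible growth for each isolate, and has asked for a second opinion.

An optical density is trustworthy only if the culture is fluid enough to yield a representative sample. This matters when lactobacilli are followed hour by hour in GAM broth with 0.1% GDCA, because that mixture can gradually become solid. The observation is not well established, but such assays are best begun at 0.05% GDCA with a check that the tubes keep flowing. Taurodeoxycholate, glycocholate and taurocholate can be left at 0.1%.

Here, the only OD600 readings came from plain broth. The bacteria first met GDCA on agar, which is meant to be solid and from which nothing had to be pipetted. His design is appropriate for these concentrations, and he should score it as proposed.

1. Confirm that each isolate grew well on the plate without GDCA. An isolate that failed there cannot be scored on the others.
2. Mark each spot as growth or no growth, applying one visual criterion throughout. Look for colonies or a bacterial film. A white halo of precipitate can accompany bile salt hydrolase activity and should be noted separately.
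3. Record the minimum inhibitory concentration as the lowest tested level without visible growth, checking that the higher levels are also negative.
4. Handle the ends of the range explicitly. Growth on every plate is reported as greater than 0.75%, while growth on the control alone is reported as 0.1% or less.
5. Compare the replicates. Where they disagree, give the range or repeat that isolate.
6. State the medium, inoculum, concentration steps, temperature and five-day anaerobic incubation with the results.

These values describe inhibition on MRS agar and do not show whether the cells were killed. That is enough to answer his question, and every plate from 0.1% upward can stay in the analysis.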